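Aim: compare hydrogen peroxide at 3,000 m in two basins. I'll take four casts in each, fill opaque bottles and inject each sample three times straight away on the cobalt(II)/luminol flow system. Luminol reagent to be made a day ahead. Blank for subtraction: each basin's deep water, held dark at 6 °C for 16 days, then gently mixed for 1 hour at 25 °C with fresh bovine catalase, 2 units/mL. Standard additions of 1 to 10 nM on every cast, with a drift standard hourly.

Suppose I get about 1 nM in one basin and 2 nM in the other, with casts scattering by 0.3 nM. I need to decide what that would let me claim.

At these concentrations the comparison rests on the blanks, so I first checked whether catalase could leave enough peroxide to cause oversubtraction. By the usual unit definition, 2 units/mL gives a rough first-order removal rate of 0.2 per minute, which still applies at nanomolar levels. An hour provides about twelve e-foldings, and even a quarter of that activity removes 95%. After dark ageing as well, residual peroxide should be far below your 1 nM difference.

Ageing also removes Fe(II), which can excite luminol in fresh samples and would then escape subtraction. Standard additions correct sensitivity, but not that extra signal. However, it would have to differ between basins by the equivalent of 1 nM peroxide, whereas Fe(II) in ordinary oxygenated deep water is generally well below that. I would pursue this only near a hydrothermal plume or in oxygen-poor water.

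Finally, the enzyme or warming could shift the blank slightly. Since both blanks receive the same treatment, that would mostly affect the absolute values and their ratio, leaving the difference largely intact.

With casts as your replicates and 0.3 nM as their standard deviation, the difference has a standard error of about 0.2 nM and a 95% interval of roughly 0.5 to 1.5 nM, before adding blank uncertainty. You could claim that peroxide at 3,000 m was about 1 nM higher in the second basin at the places and times sampled. Report both blanks and the detection limit, treat the twofold ratio as approximate, and leave the cause open.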